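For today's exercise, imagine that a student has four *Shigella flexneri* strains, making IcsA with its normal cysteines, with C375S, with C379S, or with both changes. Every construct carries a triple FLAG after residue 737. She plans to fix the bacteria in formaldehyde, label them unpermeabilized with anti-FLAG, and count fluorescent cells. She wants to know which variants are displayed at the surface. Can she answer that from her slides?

A stained, intact cell tells you two things at once: the protein is outside, and the antibody can bind it there. A dark cell may be missing either condition. So always ask what the antibody recognizes.

With these mutants, that question matters. Change either of the paired cysteines to serine, and there is a polyclonal against IcsA that no longer stains fixed *S. flexneri* at all. The passenger still gets out, it is still shed, and that same antibody gives a normal Western band. Someone facing dark cells with an anti-IcsA serum would therefore need to try proteinase K on intact bacteria, and then confirm by shedding or a tag.

Now look at our student's primary antibody. It recognizes FLAG, placed after residue 737, and that tag remains stainable in the paired-cysteine mutants. Her measurement never uses the serum's epitopes. She can run it like any other surface stain.

First, she grows the four strains to the same stage, along with an untagged strain for background. Second, she fixes them in formaldehyde and washes them, keeping detergents and solvents away. This is the step to be fussy about, since the signal means "outside" only while the envelope keeps antibodies out. Third, she applies anti-FLAG at 1:100, washes, adds fluorescent secondary antibody and washes again. Fourth, she chooses fields by phase contrast, so that bright cells don't attract her eye, and photographs them all with identical settings. Fifth, she sets a threshold from the untagged cells and counts the fraction above it in each strain, repeating with independent cultures. The tagged construct with normal cysteines is her positive control.

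Does she need a protease experiment before believing a bright mutant? She does not. She should read her slides directly and record each FLAG-positive variant as displayed.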